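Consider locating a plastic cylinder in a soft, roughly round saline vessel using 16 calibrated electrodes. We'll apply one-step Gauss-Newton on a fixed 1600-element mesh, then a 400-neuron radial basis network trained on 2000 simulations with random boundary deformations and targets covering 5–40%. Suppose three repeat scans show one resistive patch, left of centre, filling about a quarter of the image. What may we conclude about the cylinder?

Let's start with what the electrodes sense: boundary voltages, which depend on both the conductivity inside and the geometry. Plastic diverts current and should appear resistive. But a soft wall also moves the electrodes away from where the fixed mesh puts them, so could shape error be misplacing or resizing our patch? Repeat scans wouldn't tell us, because they share that error.

With Gauss-Newton alone, we would expect some distortion, especially near the rim. Our network, though, was trained to recover targets despite boundary deformations, and a roughly round vessel is the sort of case it has learned. A target occupying a quarter of the section also gives a strong signal and sits well inside the 5–40% training range. To move it to the wrong side or grossly change its area, we would probably need deformation well beyond the training examples, and nothing here suggests that. Modest edge errors are more likely.

What would we see with no cylinder? A network that has always been shown targets might make a blob out of artefacts, so a saline-only scan would matter if presence were in doubt. Here we are locating a known insulator, and calibrated electrodes in uniform saline offer no comparable competing signal.

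We may therefore conclude that the cylinder lies left of centre and occupies roughly a quarter of the cross-section in the electrode plane, which corresponds to about half the vessel's diameter. We should treat its exact outline as approximate, given the resolution of 16 electrodes.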